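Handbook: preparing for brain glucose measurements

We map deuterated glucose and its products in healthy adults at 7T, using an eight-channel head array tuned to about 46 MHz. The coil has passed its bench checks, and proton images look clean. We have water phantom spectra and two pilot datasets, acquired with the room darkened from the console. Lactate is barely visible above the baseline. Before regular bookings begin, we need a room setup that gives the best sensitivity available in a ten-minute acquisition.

The usual precaution is to darken the room from the console, perhaps checking that noise looks the same with the lamps on and off. However, lighting drivers can stay energised and interfere in both states. The reference must be **lighting isolated at its circuit breaker**.

1. Have facilities staff find and label that breaker, which may be in the technical room. Confirm that operators may switch it and that oxygen monitoring, ventilation, the intercom and emergency lighting stay available, because circuits can be shared.
2. Load a phantom and shut the RF door. Record deuterium noise without transmitting, since clean proton images cannot vouch for 46 MHz. Fix gain and bandwidth so that recordings are comparable.
3. Record with lights on, lights off at the console, and breaker off. Repeat the cycle so that drift is not mistaken for an effect.
4. Examine each channel's standard deviation and spectrum, and the covariance between channels, because interference can be broad, narrow or correlated.
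5. Divide each state's standard deviation by the breaker-off value to obtain R. That state keeps 1/R of the signal-to-noise ratio and needs R² times the averaging.

Unless the console setting proves equally quiet, continue as follows at every visit.

6. Settle the volunteer, warn them about the darkness and shut the door. Switch off the breaker even if the lamps are out, since their electronics may still be powered.
7. Confirm that you can monitor the volunteer. Check a short noise scan against a similarly loaded breaker-off reference, and investigate other equipment and the door seal if it is noisier.
8. Keep the breaker off throughout scanning, then restore it so the volunteer can leave safely.
9. Use the same room state for prescans and calibration phantoms, because transferring coil weights assumes similar noise covariance.

Evidence for this practice is limited, so let local measurements decide, and repeat them after lighting changes.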